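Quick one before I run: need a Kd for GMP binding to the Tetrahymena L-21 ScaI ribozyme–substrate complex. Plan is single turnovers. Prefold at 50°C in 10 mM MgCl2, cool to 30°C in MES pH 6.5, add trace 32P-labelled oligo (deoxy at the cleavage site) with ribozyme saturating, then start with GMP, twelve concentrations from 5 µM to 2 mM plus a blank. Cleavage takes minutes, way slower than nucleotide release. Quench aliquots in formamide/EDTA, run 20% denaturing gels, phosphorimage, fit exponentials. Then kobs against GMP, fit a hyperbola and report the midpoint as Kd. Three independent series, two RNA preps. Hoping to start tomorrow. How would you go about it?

A kinetic midpoint equals a dissociation constant only if binding equilibrates before reaction and the same step limits the rate across the titration. So we need to see whether this ribozyme and substrate meet those conditions.

With an all-ribose substrate, chemistry can become fast enough that substrate binding or docking takes over at high GMP, flattening the curve early and giving a misleading midpoint. Here the deoxy residue and pH 6.5 slow chemistry greatly. Cleavage takes minutes and nucleotide release is much faster, so GMP samples the site many times before reacting. We also form the complex beforehand with saturating ribozyme, and single turnover removes slow product release from the measurement.

RNA can be trapped in inactive folds, but the 50°C magnesium incubation is the appropriate treatment for this ribozyme, and a substantial remaining problem should appear as poor endpoints or biphasic time courses. Substrate docking and GMP binding are coupled, so our value need not match that of free ribozyme. That is fine, because the complex is what you asked about.

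Could the titrant change the conditions? A triphosphate would take up substantial magnesium, but GMP binds it weakly. At 2 mM we would lose roughly a millimolar or less from our ten, and far less near the midpoint. Taking a rough Kd of 100 µM, the range brackets it well and reaches about 95 percent saturation, while the usual nanomolar ribozyme would not deplete GMP. The blank measures nucleotide-independent hydrolysis, and formamide with EDTA stops the reaction quickly relative to these time courses.

I would run it tomorrow as planned. I am quite confident that the midpoint will represent the Kd for GMP binding to this complex under your conditions, with little risk of kinetic distortion.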